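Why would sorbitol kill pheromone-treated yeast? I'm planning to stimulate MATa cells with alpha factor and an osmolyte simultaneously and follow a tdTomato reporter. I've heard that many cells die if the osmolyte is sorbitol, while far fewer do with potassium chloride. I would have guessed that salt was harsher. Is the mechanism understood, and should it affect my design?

Alongside 10 µM alpha factor, 1 M sorbitol kills about a third of cells within two hours, and 0.75 M KCl about fivefold fewer. The cause is unresolved, and the recipes differ in both chemistry and osmotic strength. Sorbitol might interact harmfully with pheromone. Protection through a stronger shock delaying the response fits less well, since cells also survive milder KCl with pheromone on agar.

Death can produce false red signal, so image unstained, reporter-free cells treated identically. Use the KCl recipe, measure death under both stimuli with 0.01% methylene blue, and exclude dead cells before interpreting tdTomato.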